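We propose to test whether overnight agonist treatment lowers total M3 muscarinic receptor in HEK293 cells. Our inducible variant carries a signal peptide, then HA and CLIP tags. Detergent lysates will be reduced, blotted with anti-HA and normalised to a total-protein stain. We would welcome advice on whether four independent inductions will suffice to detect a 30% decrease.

Reviewers usually ask whether the drug alters the housekeeping control, but your total-protein stain removes that concern. Mine is that a single epitope must represent every processed state of the protein. Whatever state a probe cannot bind drops out of the total. Antithrombin, for instance, binds only some of the sugar motifs bearing a particular sulfate, so its binding can vanish while most of that sulfate remains.

Your total is similarly liable to read low. For unknown reasons, anti-HA can miss this construct's predominant mature, N-glycosylated form, even on denaturing blots. Agonist could deplete that pool while every replicate reports no change.

Please probe with anti-SNAP/CLIP instead. Assign its bands using parental cells and a culture given about 6 µM tunicamycin throughout induction, which should replace the mature band with a faster one. Add the mature and immature signals, normalise to your stain, and choose the replicate number from the variability of that sum.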